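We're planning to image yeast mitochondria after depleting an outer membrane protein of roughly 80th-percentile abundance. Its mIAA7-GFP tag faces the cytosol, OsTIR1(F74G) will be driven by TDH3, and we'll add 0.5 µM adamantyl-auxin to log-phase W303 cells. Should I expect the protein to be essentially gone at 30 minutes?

Your plan takes one ingredient to an extreme, and past a certain point extra input can obstruct a process. Raman spectroscopists meet this with berberine on silver particles, where a dose chosen to saturate the surface gives a weaker signal than a tenth as much.

For you that ingredient is receptor, which in excess may bind target and ligase separately instead of bridging them. You could end up imaging partly depleted cells and missing the phenotype.

So don't count on it. TDH3 can leave more target than the moderate ADH1 promoter and cause more degradation beforehand, though the penalty varies by protein. Switch to ADH1, which can remove about 90% in 30 minutes and over 95% in 60. Confirm the GFP loss, and image at an hour.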